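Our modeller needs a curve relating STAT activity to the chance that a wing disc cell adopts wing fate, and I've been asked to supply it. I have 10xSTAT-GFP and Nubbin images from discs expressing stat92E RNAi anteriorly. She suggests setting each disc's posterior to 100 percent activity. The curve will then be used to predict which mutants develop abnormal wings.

Her scale would label overstimulated cells as normal and distort every prediction. Without Stat92E, anterior cells fail to restrict Unpaired, and the surplus drives posterior signalling upward, potentially converting notum to wing.

Before fitting anything, I'll image knockdowns beside stage-matched controls and define 100 percent separately for each control region. Posterior cells with ectopic Nubbin will enter at their measured activity, which I expect to exceed normal. For data on local loss alone, I'll use truncated Domeless, which blocks signalling while trapping the ligand.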